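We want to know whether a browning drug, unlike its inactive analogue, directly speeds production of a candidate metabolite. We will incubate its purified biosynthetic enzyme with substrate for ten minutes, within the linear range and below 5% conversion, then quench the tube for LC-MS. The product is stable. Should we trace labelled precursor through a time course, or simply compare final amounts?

Many would worry about exhausting the substrate, but your low conversion rules that out. You are also inferring production from one amount, which goes wrong when material can be removed at different rates. In adipocytes, an active metabolite can decline, possibly through export, so there you would inspect raw medium data for the decreases too, and rank by specificity to the active drug.

Your tube has no membrane to cross and no other enzyme to consume the product. What was made is still there.

Compare final amounts. Run vehicle, drug and analogue in replicate, subtract a no-enzyme blank, and quantify against standards. More product with the drug means faster synthesis in this reaction.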